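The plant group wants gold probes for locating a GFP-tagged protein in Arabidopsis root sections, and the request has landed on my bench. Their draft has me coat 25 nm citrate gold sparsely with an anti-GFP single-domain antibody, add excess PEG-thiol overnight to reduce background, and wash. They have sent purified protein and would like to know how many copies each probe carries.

The answer could be too few to detect. Even a sparse coat applied first can disappear during that backfill and wash, probably displaced by thiol. I will first attach 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate at 20:1, overnight at pH 8.6 and 4 °C. With sulfur holding it, about half of a 50-copy input should stay. Not every lab sees the loss, so I will run unmodified protein alongside. After stripping with DTT and hot SDS, I will quantify both by gel against matching standards and divide moles of protein by moles of particles.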